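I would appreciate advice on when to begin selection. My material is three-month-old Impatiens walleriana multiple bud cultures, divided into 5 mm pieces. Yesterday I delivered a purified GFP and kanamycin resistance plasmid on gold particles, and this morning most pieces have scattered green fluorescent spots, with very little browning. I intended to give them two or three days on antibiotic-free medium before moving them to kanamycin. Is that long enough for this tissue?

Yes, go ahead with the ordinary recovery period. The time to distrust a two- or three-day wait with these buds is when Agrobacterium is delivering the DNA. That takes six or seven days of co-culture, with barely damp paper to prevent overgrowth. Your DNA arrived on gold particles, so there is no bacterial transfer to wait for, and the spots show that it is already being expressed.

Move the pieces to bud multiplication medium with kanamycin on day two or three. A reasonable starting level is 50 mg/L, with unbombarded pieces alongside to confirm that it suppresses untransformed growth. You do not need carbenicillin, and you have no reason to keep the tissue on dry paper.

Subculture regularly and follow the fluorescent sectors that persist and enlarge. Most early spots are transient and will fade, so do not count them as transformants. Once shoots have rooted, look for even fluorescence throughout each plant, verify integration molecularly, and credit each starting piece with no more than one event.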